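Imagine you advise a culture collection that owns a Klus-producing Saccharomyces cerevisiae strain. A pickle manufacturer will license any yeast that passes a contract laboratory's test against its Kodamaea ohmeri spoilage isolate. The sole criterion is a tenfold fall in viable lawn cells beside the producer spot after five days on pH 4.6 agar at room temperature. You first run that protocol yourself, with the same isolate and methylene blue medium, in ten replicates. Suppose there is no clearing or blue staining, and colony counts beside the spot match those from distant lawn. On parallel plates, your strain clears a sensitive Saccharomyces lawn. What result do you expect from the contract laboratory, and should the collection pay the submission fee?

Start with what the manufacturer is buying, which is a tenfold fall in viable cells of one isolate under one set of conditions. You have run that very test ten times and seen no clearing, no blue cells and no difference in counts. The natural forecast is another negative.

For the contract laboratory to pass the strain anyway, something would have to differ between its plates and yours. The likeliest candidate is toxin activity, since killer proteins are sensitive to temperature and pH, and strains can lose the virus that encodes them. But your parallel plates cleared a sensitive Saccharomyces lawn, so the strain was making active toxin under these conditions. That control does not prove the dose was maximal, although it removes the main reason to distrust your result.

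Could you have overlooked killing? Methylene blue can be hard to read, and surviving cells can obscure a narrow zone. Your colony counts answer that objection, because they measure the very quantity being judged. A ninety percent loss would hardly hide in ten replicates.

Room temperature and lawn density will vary somewhat between laboratories, and that could tip a borderline result. Yours, however, shows no partial effect to build on. Nor does it help that Klus might kill other yeasts, or even other Kodamaea isolates, because susceptibility depends on the particular target and the contractor will use this one. Better performance at another pH or in brine would earn nothing under the stated criterion. We also need not know why the isolate is unaffected to predict that it will remain so.

I expect the contract laboratory to report little or no reduction in viable cells and to fail the strain, and I would advise the collection to keep its fee. This remains a forecast, but I am very confident of it, and I would not run further experiments before declining.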